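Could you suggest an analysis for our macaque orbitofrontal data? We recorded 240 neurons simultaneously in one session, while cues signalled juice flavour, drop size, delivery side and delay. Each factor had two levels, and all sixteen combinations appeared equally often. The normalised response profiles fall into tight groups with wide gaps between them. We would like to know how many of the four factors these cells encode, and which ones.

Most people would first take the factor set that best matches the clusters, and here that is reasonable. It undercounts when correlated variables or pooled sessions blur clusters together, but your balanced, single session gives well-separated groups.

Centre and normalise responses and factors, add mirror images, and run spherical k-means across cluster counts (U). For each factor subset, assign responses to the nearest signed factor (V). Maximise adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Jackknife for stability, then report the winning set and its size.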